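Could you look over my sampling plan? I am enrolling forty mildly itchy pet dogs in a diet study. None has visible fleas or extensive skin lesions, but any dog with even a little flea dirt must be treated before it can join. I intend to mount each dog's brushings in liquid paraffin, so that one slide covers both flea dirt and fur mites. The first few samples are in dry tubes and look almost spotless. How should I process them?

Set aside half of each sample, still dry, for a wet-paper test. That change matters more than anything you do at the microscope. Slides alone could miss something approaching half of the dogs that the two tests would flag together, and nearly spotless samples are where paper helps most. A tiny fragment is easy to pass over in oil, whereas wetting releases its blood as a halo, which probably explains the difference.

I would handle each dog like this.

1. Collect by rubbing the entire coat briskly with your fingertips above a clean surface. Discard hair and blood-stained crusts, then make two equal portions.
2. Sprinkle one portion onto white blotting paper and add three drops of water. Set a timer for ten minutes and leave it to dry.
3. While you wait, put the other portion in liquid paraffin. With the condenser down and the light moderate, cover the full coverslip row by row at ×40 total magnification. Note any dark red particles that are round or comma-shaped, along with mites and eggs.
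4. When the timer rings, tap the back of the sheet to clear it and inspect it for reddish halos.
5. Send the dog for flea treatment if either portion shows even one halo or typical particle. Enter "not detected" only if neither does.

Expect the two results to disagree fairly often, since a lone speck can land in only one portion. A clear slide does not cancel a halo, although you should examine that dog for scratches, as its own blood could be responsible. Take your mite result from the slide, and collect more if it is negative in a dog you still suspect.

The evidence for this approach is narrow and lacks a reference standard, so some paper-only positives may be false. Keep the two results in separate columns, and you will see how much each test adds in your own dogs.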